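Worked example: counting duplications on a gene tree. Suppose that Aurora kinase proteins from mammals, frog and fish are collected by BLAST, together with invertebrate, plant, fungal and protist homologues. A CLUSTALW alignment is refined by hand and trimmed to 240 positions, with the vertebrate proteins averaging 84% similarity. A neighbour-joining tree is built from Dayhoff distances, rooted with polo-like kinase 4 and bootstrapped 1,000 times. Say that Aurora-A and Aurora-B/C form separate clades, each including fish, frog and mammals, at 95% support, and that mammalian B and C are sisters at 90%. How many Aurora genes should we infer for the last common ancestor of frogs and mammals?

We should infer two genes, one Aurora-A and one Aurora-B/C. Both clades contain fish, frog and mammals, so the duplication separating them preceded the divergence of those groups. Mammalian B and C are each other's closest relatives, which places their duplication on the mammalian line after it split from frogs.

Could neighbour-joining or the Dayhoff model have produced this pattern artificially? Such errors matter most when sequences are saturated with substitutions or evolve at very unequal rates. At 84% similarity, the corrections for multiple substitutions are modest, so another method is unlikely to overturn nodes with 90–95% support. The frog therefore retains a descendant of the undivided B/C gene.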